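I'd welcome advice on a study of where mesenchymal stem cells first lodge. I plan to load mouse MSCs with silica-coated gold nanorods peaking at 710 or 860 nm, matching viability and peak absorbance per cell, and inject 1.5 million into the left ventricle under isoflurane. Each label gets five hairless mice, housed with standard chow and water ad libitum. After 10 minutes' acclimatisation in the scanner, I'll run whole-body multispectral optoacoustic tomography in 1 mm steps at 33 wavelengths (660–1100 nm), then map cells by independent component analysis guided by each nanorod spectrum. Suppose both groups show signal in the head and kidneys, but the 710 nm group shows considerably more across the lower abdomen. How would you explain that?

I would expect a left ventricular injection to distribute cells roughly with arterial flow, so the head and kidneys make sense, and some cells should reach the gut too. But the same cells with matched viability have little reason to lodge differently because their rods have a different shape. That makes me look at what differs optically.

Could the 710 nm label simply be easier to detect? Light penetration and blood background vary with wavelength, so matched absorbance doesn't guarantee matched sensitivity. However, haemoglobin and tissue scattering give 710 nm no obvious large advantage at depth, and a general sensitivity difference should also show in the kidneys. It is a weak explanation for an excess confined to the lower abdomen.

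What else is there? These mice have been eating standard chow, which usually contains alfalfa or other plant material. Chlorophyll derivatives absorb strongly around 660–700 nm, and gut contents can give a spectrum that is high at the short end of the scan and falls away beyond it. That resembles a 710 nm rod much more than an 860 nm one, particularly as the scan captures little of the rod's rising edge. Guided component analysis can assign such a lookalike to the rod channel. The gut holds roughly a gram or more of material, against a few milligrams of cells dispersed through the body, so even a partial match could dominate.

My reading is that the extra abdominal signal is most likely food and faeces misidentified as 710 nm rods, and I would not report it as extra cell lodging. I would scan mice before injection and apply the same analysis, or run the 710 nm template on the 860 nm group, expecting the same intestinal pattern without any 710 nm rods. I would then use an alfalfa-free purified diet for one to two weeks, favour the 860 nm label for abdominal mapping, and verify any remaining gut signal by histology or gold analysis of washed tissue.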